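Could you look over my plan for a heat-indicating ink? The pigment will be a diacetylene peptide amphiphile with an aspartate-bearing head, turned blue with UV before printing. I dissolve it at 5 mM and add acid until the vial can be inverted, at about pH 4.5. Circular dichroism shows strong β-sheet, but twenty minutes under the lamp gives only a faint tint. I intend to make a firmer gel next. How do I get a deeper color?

Faint color alongside a strong β-sheet signal can arise when molecules assemble with their diacetylenes poorly positioned to react. Acid removes charge and promotes gelation, but apparently can also disturb the particular packing that polymerization needs. A firmer gel could give you paler ink.

Dissolve a fresh batch at 5 mM and pH 7, without added salt. Irradiate it even if it is runny, because the liquid can already contain long fibers. Run pH 5 and pH 9 alongside it, taking spectra from 30 seconds to one hour of exposure.

Choose by absorbance integrated from 400 to 700 nm, then test smaller pH steps around the winner. Also divide absorbance at 640 nm by that at 530 nm, since a high ratio marks the ordered blue polymer you want. Neither number is an absolute conversion.

The evidence for starting at neutrality is narrow, so let your spectra overrule it. Repeat the screen if the ink formulation adds salts or you change the peptide or lamp.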